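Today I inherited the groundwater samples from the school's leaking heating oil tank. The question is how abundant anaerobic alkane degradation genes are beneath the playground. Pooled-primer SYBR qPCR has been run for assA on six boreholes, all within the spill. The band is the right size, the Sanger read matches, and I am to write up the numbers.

I would like to call these minimum estimates, since primers miss variants. But the dye counts unrelated amplicons too, and both checks can pass even when most distinct sequences are not identifiable as assA.

I need clean water from upgradient for comparison. Then I will deep-sequence high, low and clean samples' products, identify the reads against a general database, and scale each count by its assA read fraction. That roughly tests whether the excess over background survives. Until then, I will write "apparent copies, possibly inflated by non-specific amplification".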